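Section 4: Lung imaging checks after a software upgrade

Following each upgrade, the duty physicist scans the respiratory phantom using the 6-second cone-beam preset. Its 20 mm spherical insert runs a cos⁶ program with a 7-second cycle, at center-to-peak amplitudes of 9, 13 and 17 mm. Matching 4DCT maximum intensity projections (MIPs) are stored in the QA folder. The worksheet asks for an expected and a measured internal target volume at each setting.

1. Check the MIPs against πd³/6 + πd²A/2, where d is diameter and A is amplitude. They should approach 9.8, 12.4 and 14.9 cc, confirming sound references.
2. Enter the MIP value for 9 mm only. For 17 mm, enter 5 cc, about 1.2 times the motionless insert. From 15 mm onward, positions outside exhale reconstruct too faintly from their few views, so a modest blur allowance would badly overpredict.
3. Mark 13 mm as "measure directly." The envelope gives way abruptly between 10 and 15 mm, making interpolation unreliable.
4. Disable metal artifact reduction, which can provoke earlier collapse.
5. Scan each setting several times, because the cycle outlasts the acquisition and the starting phase matters.
6. Threshold at −600 HU and erase artifacts under a fixed lung window to limit operator differences.
7. Register to the MIP on the phantom shell, since matching targets would conceal displacement. Dice below roughly 0.5 suggests collapse.
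8. Verify undersized contours with the 60-second preset, which should restore the path. Never accept them as the true envelope.

These cutoffs have narrow support, so repeat an amplitude sweep whenever the insert or scanner changes.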